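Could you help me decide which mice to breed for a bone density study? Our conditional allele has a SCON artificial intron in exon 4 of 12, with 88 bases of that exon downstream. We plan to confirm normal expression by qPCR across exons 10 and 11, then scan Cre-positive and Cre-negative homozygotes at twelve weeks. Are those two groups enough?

That depends on your baseline, which carries an added splice signal but will be certified by an assay far away from it. A splice donor can take an unintended partner, and a distant assay counts the resulting defective messages along with the good ones.

Your cassette's donor could join exon 5 directly, dropping those 88 bases from some transcripts even without Cre. Exons 10 and 11 could read normal in partly impaired controls, and you might underestimate the gene's effect on bone. Results differ between labs and alleles, so test yours before fixing the numbers.

Add a qPCR across the junction of the 88-base portion and exon 5. Run both assays on wild-type, unrecombined and recombined tissue, expressing each as 100 × 2^(−ΔΔCt) percent of wild type. A lower value at the new junction supports skipping. After Cre, essentially all transcripts may skip, but losing 88 bases shifts the frame, as you want. Confirm that this creates an early stop, and breed wild-type mice as a third group for scanning.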